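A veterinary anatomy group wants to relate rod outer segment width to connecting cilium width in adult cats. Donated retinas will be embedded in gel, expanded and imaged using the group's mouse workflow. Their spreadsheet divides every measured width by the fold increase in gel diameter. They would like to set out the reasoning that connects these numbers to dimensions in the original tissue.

Each imaged width arises from an original width multiplied by the local stretch: W = w × L. The gel factor G is final diameter divided by initial diameter. The spreadsheet therefore returns W/G = w × L/G, which equals w only if the structure stays intact and stretches with the gel.

That condition can hold approximately for a microtubule scaffold while failing for a neighboring membrane stack. In dogs, 15 minutes in 4% paraformaldehyde preserves the cilium but lets outer segments rupture and swell irregularly. Since L then varies from place to place, no single divisor recovers w.

It follows that outer segments must be stabilized before embedding, without sacrificing expansion. For dog eyecups, 4% paraformaldehyde for 3 hours followed by 2% for 24 hours improves preservation and keeps G near four, with SDS denaturation at 95°C for 90 minutes.

For cats this is only a starting point. Process matched tissue both ways, measure G, and confirm centrin inside and CEP290 outside the axoneme. Above all, compare rhodopsin and cone arrestin outlines with unexpanded sections, because normal cilia cannot vouch for outer segments.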